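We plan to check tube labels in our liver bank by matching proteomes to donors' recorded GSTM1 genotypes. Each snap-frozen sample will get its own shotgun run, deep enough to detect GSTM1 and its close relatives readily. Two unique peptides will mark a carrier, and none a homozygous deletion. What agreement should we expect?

Missing true carriers is the obvious fear, but your depth largely answers it. I would look instead at the assumption that a sample without the target gives no signal. When near-identical things are measured on shared equipment, traces can be credited to the wrong one, and a yes-or-no rule treats traces as the real thing.

Livers lacking GSTM1 can yield several of its unique peptides, possibly through carryover or misassignment from relatives. Some labs see none, but you may get false mismatches and discard correctly labelled tubes.

Use coverage and abundance together. Take the residues covered by GSTM1-exclusive peptides in any run, and plot each sample's percentage of them against its mean count for non-overlapping exclusive peptides. Put cutoffs in the gap between groups. Strong, nearly complete signal means present, and patchy traces mean probably absent. Genotype any remaining mismatches. If you switch to tandem mass tags, even negatives can look fully covered, so compare intensities with verified negatives in the same batch and confirm independently.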